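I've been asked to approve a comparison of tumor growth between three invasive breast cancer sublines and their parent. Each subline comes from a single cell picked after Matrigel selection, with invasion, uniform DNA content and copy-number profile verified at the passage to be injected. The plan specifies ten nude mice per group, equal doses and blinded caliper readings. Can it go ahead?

Cells chosen for one ability will be growing for weeks somewhere that rewards others. That makes me think about replacement, since a population's strongest growers end up supplying the result. With a merely enriched line, parental-like cells can persist behind a stable invasive phenotype and then produce nearly all the tumors, flattering the selected cells.

For that to happen, however, parental-like cells must be carried along from the enrichment. Starting each subline from one cell removed that route, and the verification is current, so I'm not relying on an old description of a drifting stock. Tumors in each group will descend from the clone injected.

I'll approve the plan as written, with no lesion-by-lesion tracking. We'll inject each clone separately, compare its growth curve with the parent's, and report the outcome as that clone's behavior.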